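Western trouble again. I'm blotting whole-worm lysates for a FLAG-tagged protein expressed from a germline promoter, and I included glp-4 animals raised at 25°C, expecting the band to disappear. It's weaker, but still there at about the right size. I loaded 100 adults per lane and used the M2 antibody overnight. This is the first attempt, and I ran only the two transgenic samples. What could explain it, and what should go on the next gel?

The likeliest explanation is that glp-4 animals aren't completely free of germline. The usual bn2 allele leaves about a dozen germ cells, and many more if the shift is late or the incubator runs cool. Put synchronised L1s straight at 25°C, and confirm that the adults have no embryos and only tiny gonads by DAPI.

Next is a background band, since M2 can recognise worm proteins and you have no untagged control yet. The third possibility is somatic expression from the transgene, particularly if it's multicopy. Even a single-copy germline construct can be expressed in the intestine, possibly through GATA-factor sites in native introns, so check whether yours was built from genomic DNA.

On the next gel, run the transgenic in both wild-type and glp-4 backgrounds, alongside N2 and untagged glp-4, all raised at 25°C. Add the glp-4 transgenic raised at 15°C, and half and quarter loads of your positive sample. Stain for total protein, because 100 germline-depleted adults contain less, which could itself explain some of the weakening. Probe for a germline protein such as PGL-1 if you can.

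A band in the untagged lanes means background, so try more dilute M2, longer washes, or another FLAG antibody. If those lanes are clean and your band falls in step with PGL-1, it's residual germline. If it persists when PGL-1 has largely gone, suspect somatic expression and locate it by anti-FLAG staining of whole worms and dissected gonads and intestines, alongside untagged controls.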